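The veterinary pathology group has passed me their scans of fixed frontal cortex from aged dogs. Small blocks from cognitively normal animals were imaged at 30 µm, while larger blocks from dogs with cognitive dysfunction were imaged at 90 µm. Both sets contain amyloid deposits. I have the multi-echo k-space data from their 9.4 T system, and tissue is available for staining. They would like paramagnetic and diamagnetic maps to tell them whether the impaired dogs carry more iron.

Before mapping anything, I need to untangle diagnosis from voxel size. My instinct says that big voxels mix opposing sources and weaken both, making any excess in the impaired dogs more convincing. But in fixed mouse cortex with plaques, coarsening the input to DECOMPOSE-QSM pushes paramagnetic susceptibility (PCS) up and diamagnetic magnitude (|DCS|) down. That alone could deliver the answer the pathologists expect.

Support for this pattern is narrow, and canine deposits may behave differently. I cannot borrow a correction factor, but my fine scans let me check directly.

I will start by denoising the complex data and keeping echoes from roughly 3 to 15 ms. From each 30 µm scan I will make 45, 60 and 90 µm versions by retaining the central two-thirds, half and third of each k-space axis, with the field of view untouched.

What matters most is that each version gets its own unwrapping, background removal, per-echo inversion and decomposition, with kernels of the same physical size. Binning my finished maps would hide what the reconstruction does.

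Next I will draw matching cortical regions, leave out vessels and artifacts, and chart net susceptibility, PCS, |DCS| and |DCS|/(|DCS|+PCS) against voxel width. Those curves give me the bias in dog tissue. The clinical groups will be compared only at 90 µm.

For deposits, I will segment DCS and calculate loading as plaque volume over region volume. Coarse scans pick out the bigger deposits, so plaque averages stay separate from regional ones. Even my finest scans may miss or merge small plaques.

Finally, PCS plus signed DCS should roughly reproduce the echo-averaged map, though a wrong split could pass that check. I will ask for manual labels and amyloid and ferritin stains before calling either component amyloid or iron.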